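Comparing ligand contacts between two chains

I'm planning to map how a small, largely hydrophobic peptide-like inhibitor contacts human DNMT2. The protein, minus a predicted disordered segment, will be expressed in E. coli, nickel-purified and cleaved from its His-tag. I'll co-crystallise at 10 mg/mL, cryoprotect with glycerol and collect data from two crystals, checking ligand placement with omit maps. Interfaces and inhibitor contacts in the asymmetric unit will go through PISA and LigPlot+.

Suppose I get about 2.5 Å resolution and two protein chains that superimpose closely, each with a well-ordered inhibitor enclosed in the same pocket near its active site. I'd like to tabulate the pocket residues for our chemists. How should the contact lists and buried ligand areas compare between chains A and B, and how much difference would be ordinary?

If your table misled the chemists despite good omit maps, the likeliest cause would be treating a lattice contact as part of the pocket. Density shows where atoms sit, but cannot tell you whether chains A and B associate in solution. To matter here, a neighbouring chain would have to supply a sizeable part of the ligand's surroundings or reshape its site. With the inhibitor enclosed in the same pocket in two closely matching chains, that is unlikely. Even a dimer produced entirely by packing would leave your table intact. Just mark any contacts from another chain or symmetry mate separately.

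The other unseen step is converting distances into yes-or-no contacts. At 2.5 Å, coordinate errors are roughly a few tenths of an ångström, so a residue at 3.8 Å in one chain and 4.1 Å in the other can drop off a LigPlot+ diagram. This is likely for a few marginal contacts, but will not change the identity of the pocket.

Expect essentially the same core residues and key hydrogen bonds in both chains. As rough guides, one to three differing peripheral residues and buried ligand areas within about 5 to 10 percent, usually a few tens of square ångströms, would be ordinary, as would differences in waters or flexible side chains. Give the chemists the shared residues as the pocket, with distances for A and B, and label contacts found in only one chain as borderline. Only a changed pose, a lost core interaction or an area difference above roughly 20 percent would call for another look at the maps.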